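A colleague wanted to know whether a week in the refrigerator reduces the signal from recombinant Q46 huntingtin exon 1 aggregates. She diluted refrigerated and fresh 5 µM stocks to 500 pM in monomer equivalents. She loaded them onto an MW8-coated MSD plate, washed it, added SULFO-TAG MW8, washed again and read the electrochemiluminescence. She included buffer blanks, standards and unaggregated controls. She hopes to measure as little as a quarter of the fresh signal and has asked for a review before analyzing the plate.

Her dilution is appropriate, and she can analyze the plate as usual.

Heavy dilution causes trouble when these aggregates are measured by TR-FRET. With MW8 as both donor and acceptor, detection begins at roughly 40 nM, probably because two antibodies must bind close together and their signal is read against unbound label. That format needs several hundred nanomolar protein.

She, however, captured the aggregates and washed the background away. In electrochemiluminescence, the same pair detects down to roughly 20 pM and spans about four log units. A quarter of her starting concentration is 125 pM, about six times that limit. Raising the samples to hundreds of nanomolar would make matters worse, since unaggregated protein begins to register in this format somewhere around 1 to 20 nM.

The remaining work is routine.

1. Calculate the mean and standard deviation of the buffer blanks.
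2. Fit the standard curve, and take the detection limit as the concentration giving the blank mean plus three standard deviations. The expected limit rests on limited evidence and can shift with labeling, reader and aggregate structure, so her own value takes priority.
3. Confirm that both 500 pM and 125 pM lie in the usable part of the curve, with the lower value several times above her limit.
4. Check that the unaggregated controls, ideally uncleaved fusion protein and cleaved Q16 at the same concentration as the samples, are close to blank.
5. Interpolate each sample from the curve and multiply by the dilution factor of 10,000.
6. Divide the refrigerated value by the fresh value, and report the spread among independently stored aliquots.

If those checks pass, a lower value in the refrigerated samples can be reported as a loss of MW8-detectable aggregate. She has no reason to repeat the plate at a higher concentration.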